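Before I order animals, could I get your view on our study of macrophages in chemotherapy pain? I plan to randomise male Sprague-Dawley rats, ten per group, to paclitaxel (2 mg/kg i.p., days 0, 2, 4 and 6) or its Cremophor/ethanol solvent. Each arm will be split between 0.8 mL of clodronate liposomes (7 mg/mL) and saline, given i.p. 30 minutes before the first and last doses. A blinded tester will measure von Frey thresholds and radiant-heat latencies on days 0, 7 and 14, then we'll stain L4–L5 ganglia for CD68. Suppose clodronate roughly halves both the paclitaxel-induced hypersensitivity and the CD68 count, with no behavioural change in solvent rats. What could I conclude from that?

Your clodronate rats differ from the saline rats in receiving lipid as well as drug. The solvent groups won't fully cancel that, because an interaction with paclitaxel can only appear when paclitaxel is present.

Liposomes still in the peritoneum could take up some paclitaxel, and lower exposure would reduce both pain and CD68. But they precede only two of four doses, so on a roughly proportional dose response they would have to remove nearly all of both to halve the effect. Cremophor competes for the drug, and paclitaxel exchanges readily out of bilayers, so a modest change in absorption is much likelier. Engulfed lipid can also alter macrophages, but that is a weak explanation for halving their count compared with clodronate's established killing.

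The bigger limit is location. Intraperitoneal clodronate depletes phagocytes in the peritoneum, liver and spleen and reduces circulating monocytes. Fewer CD68 cells in the ganglia could therefore accompany relief that arises partly elsewhere, including along peripheral nerves.

You could reasonably conclude that clodronate-sensitive macrophages or monocytes contribute to the development of paclitaxel hypersensitivity, with unchanged solvent rats arguing against general sensory or motor impairment. You couldn't conclude that ganglion macrophages specifically are responsible, or that macrophages explain exactly half, since depletion is partial. I'd order the animals and, if available, use matched PBS liposomes in place of saline. That settles the carrier question without extra rats, though I wouldn't expect it to change the result.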